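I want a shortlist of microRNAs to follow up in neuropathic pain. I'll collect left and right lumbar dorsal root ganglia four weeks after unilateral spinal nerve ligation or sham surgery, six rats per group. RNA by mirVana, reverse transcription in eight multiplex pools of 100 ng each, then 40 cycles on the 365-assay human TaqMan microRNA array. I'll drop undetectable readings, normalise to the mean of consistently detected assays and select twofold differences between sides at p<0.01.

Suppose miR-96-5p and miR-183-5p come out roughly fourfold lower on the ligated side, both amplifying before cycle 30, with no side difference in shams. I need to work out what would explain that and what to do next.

The likeliest explanation is an injury-related fall in the miR-183/96/182 cluster in the ligated ganglia, and both microRNAs belong on the shortlist.

They are processed from a shared primary transcript and are abundant in sensory neurons, so a parallel drop makes biological sense. Fourfold is about two cycles, readily measured when amplification comes before cycle 30, well clear of the detection limit. The symmetrical shams argue against surgical exposure or a natural side difference as the cause. A few of 365 assays could pass p<0.01 by chance, but chance is unlikely to pick two cluster partners with large, matching changes.

Could human assays be misreading rat RNA? That would require sequence differences in these particular targets, and mature miR-96-5p and miR-183-5p are identical in the two species. Both sides of each rat also present the same sequence to the assay. The measurements stand.

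Next, I'll confirm both with individual TaqMan assays in a fresh cohort, adding miR-182 and measuring paw withdrawal thresholds. In situ hybridisation with a neuronal marker and ATF3 will show how much of the fall is lower expression per injured neuron and how much reflects a smaller neuronal share of the ganglion's RNA. A time course will show whether it tracks the onset of hypersensitivity. To test whether it contributes to pain, I'll then restore the microRNAs in injured ganglia and see whether hypersensitivity eases.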